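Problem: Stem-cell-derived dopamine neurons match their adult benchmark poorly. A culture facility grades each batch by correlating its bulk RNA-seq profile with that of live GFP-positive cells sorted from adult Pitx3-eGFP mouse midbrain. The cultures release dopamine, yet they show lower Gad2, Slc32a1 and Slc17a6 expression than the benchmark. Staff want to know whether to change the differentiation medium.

Examine the benchmark first. Its GFP gate accepts Dat-low neurons, and approximately half of these appear glutamatergic or GABAergic, without dopamine machinery. Starting near one labelled cell in ten, Dat-low cells can fill over half an adult sort.

Rebuild the benchmark from cells positive for both GFP and a Dat-Cre-driven red reporter, noting that it excludes Th-positive, Dat-low subtypes. Because the extent of enrichment is uncertain, count TH and Slc6a3 (Dat) labelling in individual sorted cells and in age-matched tissue, including medial midbrain. Then regrade the cultures before altering their medium.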